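Yeast size screens are meant to find genes that control when a cell commits to division. They often score the volume gained before commitment. But gain depends on growth rate as well as waiting time, so a slow grower seems to have lost a brake on division. Any score with two inputs permits this mistake.

**Exercise**

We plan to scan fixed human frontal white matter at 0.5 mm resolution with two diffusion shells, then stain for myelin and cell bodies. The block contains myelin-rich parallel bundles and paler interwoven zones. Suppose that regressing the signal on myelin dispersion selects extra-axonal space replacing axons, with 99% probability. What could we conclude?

**Solution**

Ordering these voxels by one property also orders them by another that affects the measurement. A lone slope then contains both effects. Myelin density enters the diffusion signal unacknowledged, as growth rate enters volume gain. Interwoven zones are paler, so we could wrongly decide that histological dispersion reflects compartment sizes and has little to do with orientation.

We could therefore conclude little yet. Spreading fibres and reducing their fraction lower anisotropy similarly, and differ mainly in a small shift of the spherical mean. In fixed macaque tissue, the shift borrowed from density can hand the fraction swap an almost certain victory. In human tissue this is a suspicion to test, and 99% offers no protection, since it only ranks the candidates against the slope supplied.

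Check the correlations among the stain metrics, then refit with an intercept and centred density and dispersion for both stains together. Rescore the candidates. A switch to orientation dispersion, with flat means in both shells, would implicate shared variance. If the swap persists, check that its predicted pattern really matches before reporting it.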